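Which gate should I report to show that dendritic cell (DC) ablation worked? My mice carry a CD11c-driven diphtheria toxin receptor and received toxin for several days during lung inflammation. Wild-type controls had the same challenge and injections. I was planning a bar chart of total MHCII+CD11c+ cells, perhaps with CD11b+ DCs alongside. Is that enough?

Both gates mix populations that can move in opposite directions. With repeated dosing in inflamed lung, CD64+ inflammatory DCs can exceed control numbers and completely hide conventional DC loss, so neither bar drops despite effective ablation.

Report absolute counts of XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ DCs separately. Judge success on the first two, using 1 − (mean treated count / mean control count). The evidence comes from one strain and model, so check whether inflammatory gains balance conventional losses in your own mice.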